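**Enrich transient RBL-2H3 transfectants with one day of G418**

In RBL-2H3 cells electroporated with a neomycin-resistance plasmid, one day of G418 raises the expressing fraction from about half to about nine in ten. It also increases transgene protein in the pooled lysate. Skipping selection because the transfection is transient can hide a real effect in a whole-well assay. Overexpressed Munc13-4, for example, barely increases antigen-induced β-hexosaminidase release without selection, but markedly increases it with selection.

The likely explanation is that G418 removes untransfected cells that dilute the response. It may also favour cells with more plasmid or raise expression per cell, so do not scale effect sizes by purity alone.

First, confirm that every plasmid, including the empty vector, carries a mammalian neomycin-resistance cassette. Survivor yield is not established, so start with at least twice your usual cell number.

Electroporate and let the cells recover for 24 hours. Then add G418 to 0.6 mg/ml for another 24 hours. Select the empty-vector control identically. At 48 hours, assay equal numbers of viable survivors and measure spontaneous release too. Selected controls still respond to antigen, and their spontaneous release is typically below 3% of the total in 20 minutes.

For synthetic siRNA, co-electroporate 200 nM siRNA with 25–50 µg of empty resistance plasmid per six million cells in 600 µl, then select. This is workable, giving partial knockdown that varies by target, but it has not been shown to beat omitting selection.

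Enrichment is known for EGFP, and functional gain for Munc13-4, in electroporated RBL-2H3 cells at this dose and timing. Neither is established for other lines, primary mast cells, other delivery methods or starting efficiencies far from half.

If you work in another system or want to skip selection, split your construct and empty-vector transfections into selected and unselected dishes. At 48 hours, count survivors, measure their construct-positive fraction and run your assay in replicate. If the effect over the matching control is clear without G418, you can skip selection. If it is clear only with G418, select. If enrichment is poor, titrate G418 or improve delivery before trusting a negative result. This shows whether selection helps, but not why.

Omit G418 when your readout relates each cell's response to its expression level, or when no transfected plasmid carries the resistance cassette. Stable lines still need prolonged selection. For a whole-well assay on partly transfected RBL-2H3 cells, select both construct and control from 24 to 48 hours.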